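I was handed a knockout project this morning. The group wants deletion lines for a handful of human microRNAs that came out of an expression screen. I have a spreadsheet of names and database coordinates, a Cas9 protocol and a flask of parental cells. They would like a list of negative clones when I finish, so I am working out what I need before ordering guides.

Genotyping will only tell me that the annotated DNA is gone. These coordinates may date from assemblies missing most ribosomal DNA, where short microRNAs such as miR-1275 and miR-4466 also match. I'll therefore run each mature sequence against a complete assembly first. An extra hit, even a transcribed one, is just a lead, and the annotated gene could still supply everything. Other groups' findings are mixed, so I must check our cells. I'll call a sequence-confirmed clone negative only after measuring its mature RNA alongside parental cells and a target-free synthetic RNA blank.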